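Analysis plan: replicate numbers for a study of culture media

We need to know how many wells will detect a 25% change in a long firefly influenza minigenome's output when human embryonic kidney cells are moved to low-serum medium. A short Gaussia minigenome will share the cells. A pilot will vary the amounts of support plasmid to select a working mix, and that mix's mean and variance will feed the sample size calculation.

Each pilot reading comes from reporter RNA that is coated with nucleoprotein (NP) and copied by influenza polymerase, with the short template suppressing the long one. In HEK 293T cells with WSN NP-segment untranslated regions, extra polymerase without NP lowers raw expression, especially firefly, while the normalised ratio moves towards balance. Selecting by ratio could therefore base our sample size on a mix that weakens the very signal we need.

The pilot will start at 50 ng each of PB1, PB2, PA and NP plasmid per well in 96-well plates and raise all four together, which increases raw firefly in that system. Filler will equalise total DNA. Reporters, at 50 ng each, will be transfected singly and together in quadruplicate and read at 24 hours.

We will report the co-transfection firefly/Gaussia ratio divided by the single-transfection ratio, beside all four raw signals relative to baseline. A mix qualifies only if co-transfected firefly rises. The qualifying mix with the highest raw co-transfected firefly will supply the mean and variance for the sample size calculation.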